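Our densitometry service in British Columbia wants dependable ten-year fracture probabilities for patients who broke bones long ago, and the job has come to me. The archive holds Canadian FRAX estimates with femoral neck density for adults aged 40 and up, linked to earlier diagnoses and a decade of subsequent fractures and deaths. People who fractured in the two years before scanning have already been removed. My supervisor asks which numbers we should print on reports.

Good agreement overall wouldn't reassure me. A single prior fracture checkbox can hide underprediction after spinal or repeated fractures, so I must split by history.

Counting separate, clinically diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet, I'll assign each person to one group. My starting multipliers for major osteoporotic and hip probability are 1.3 and 1.7 for two or more fractures, and 1.3 and 1.0 for a solitary clinical vertebral fracture. The lone hip, lone other and fracture-free groups need none.

Those values haven't been confirmed outside their original, mostly female population, and 1.7 is shaky. Fortunately, I have outcomes. In a random two-thirds, I'll divide each group's observed ten-year cumulative incidence by its mean prediction. Death must be a competing risk, because censoring it would inflate incidence. Ratios whose confidence intervals exclude one become our local multipliers, provided adjusted ratios land near one in the remaining third.

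I'll propose printing the adjusted probabilities, assigning risk categories from them and retaining the originals for comparison.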